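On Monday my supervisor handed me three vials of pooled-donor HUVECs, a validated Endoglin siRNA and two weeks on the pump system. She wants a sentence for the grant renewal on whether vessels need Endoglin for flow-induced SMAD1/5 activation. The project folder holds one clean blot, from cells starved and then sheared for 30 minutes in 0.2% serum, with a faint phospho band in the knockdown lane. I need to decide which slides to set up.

Repeating that blot would tell me about cells short of ligand, whereas her sentence concerns cells bathed in blood. BMP9 in the medium is the serum fraction times roughly 0.5–15 ng/mL. That makes 1–30 pg/mL at 0.2% and 100–3,000 pg/mL at 20%, on opposite sides of ALK1's half-maximal point near 50 pg/mL. Endoglin helps catch ligand, so scarcity could inflate its importance. Vessels also live under continuous flow, which means I need adapted cells too.

I'll grow control and knockdown cells to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. The crucial choice is to leave them in it, without starvation, even on the static slides. I'll check our lot by seeing whether extra BMP9 still lifts the signal.

I'll run 1 and 30 dyn/cm² and lyse separate slides at 30 minutes and 24 hours. Long high-shear runs get a lead-in of one hour at 2.5 dyn/cm², followed by half an hour each at 5, 10 and 20.

Extra slides will spend four hours without serum or supplement before 30 minutes of flow in 0.2% serum. Some will get BMP9 back, since diluting serum removes other things too. Parallel long runs will use medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc to trap BMP9/10.

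Against its matched control, I expect the knockdown to be lower in starved cells, indistinguishable at 30 minutes in rich medium, and higher at both shears after a day. The trap should erase that rise. Before believing any of it, I want my 24-hour high-shear controls aligned, with more KLF2 and less pSMAD1/5 than the low-shear ones. I'll back up the blots with ID3 and EDN1 transcripts.

The renewal can claim a requirement only if the deficit holds in rich medium. It must also say "in culture", because the support for this pattern is modest and does not extend to vessels.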